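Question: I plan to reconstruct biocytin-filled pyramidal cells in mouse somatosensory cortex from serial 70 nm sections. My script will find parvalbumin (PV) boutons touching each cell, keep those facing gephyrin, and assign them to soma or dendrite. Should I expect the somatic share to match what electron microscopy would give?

Best answer: Your script has a pass-or-fail step whose rejects nobody examines. Such steps favour textbook examples and thin out any class that departs from them. Drug modellers who retain only receptor models with the familiar ligand pose can lose their best screening model, possibly because an odd pose shapes a more useful pocket.

Your familiar feature is gephyrin, which is undetectable at about one dendritic PV synapse in ten, but one somatic synapse in three to five. Expect too small a somatic share.

Replace that step with a requirement for VGAT in the bouton and GABA-A receptor α1 on the cell, at most 0.15 µm apart. Then test the new rule on synapses identified by electron microscopy, obtaining one miss rate for somata and another for dendrites.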